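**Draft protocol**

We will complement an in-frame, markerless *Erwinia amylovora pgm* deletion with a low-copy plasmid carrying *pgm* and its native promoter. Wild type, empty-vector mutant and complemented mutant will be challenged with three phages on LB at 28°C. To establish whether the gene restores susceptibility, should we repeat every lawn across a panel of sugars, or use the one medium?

**Comments**

Polarity on downstream genes is the usual concern, but the in-frame deletion makes it unlikely.

The design resembles ones where something added to activate a gene changes the phenotype itself. Arabinose does that in this mutant, restoring some phages' infection and so faking complementation. This requires an additive that the test lawn gets and the comparison lawn lacks. A native promoter needs no inducer, so the two mutant strains differ only in the insert. One medium is enough.

1. Pour all three lawns from one batch of agar.
2. Spot tenfold dilutions of each phage.
3. Divide each titer by the wild-type titer.
4. Credit *pgm* where it restores plating and the empty vector doesn't.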